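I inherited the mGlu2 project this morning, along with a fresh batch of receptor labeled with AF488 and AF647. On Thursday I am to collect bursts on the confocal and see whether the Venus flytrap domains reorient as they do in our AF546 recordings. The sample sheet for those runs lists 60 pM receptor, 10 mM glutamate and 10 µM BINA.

I can't copy that BINA dose, because I'll be exciting at 488 nm, where it adds fluorescent background. With ligand in such huge excess, even a faint glow could bury bursts, and subtraction won't bring them back. I'll use 1 µM from a tenfold weaker stock and keep the glutamate saturating. That should leave bursts visible and still reorient the domains fully. The background was only described qualitatively on one instrument, so I'll run protein-free blanks with and without BINA. I'll also check that both doses give the same active fraction on our AF546 reorientation sensor.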